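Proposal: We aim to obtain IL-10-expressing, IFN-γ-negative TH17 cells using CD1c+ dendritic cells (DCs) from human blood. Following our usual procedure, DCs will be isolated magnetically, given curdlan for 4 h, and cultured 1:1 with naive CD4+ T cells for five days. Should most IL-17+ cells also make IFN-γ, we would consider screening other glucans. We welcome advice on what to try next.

Review: Every condition in that screen would keep the same short interval between stimulating one cell and asking it to direct another. Where part of the direction emerges slowly, the recipient can settle its fate on the early part alone, and a suitable stimulus will look unsuitable.

With monocyte-derived DCs, a few hours of curdlan priming favours IFN-γ co-producers, whereas 48 h leaves them a minority. The probable cause is that dectin-1 takes many hours to bring about TGF-β activation. For blood DCs this is only a suspicion, but if they behave similarly, you could discard a glucan that does just what you want.

Test whether priming time reverses the phenotype before changing the stimulus. Compare 4 h with 48 h in the same donors, including unstimulated controls and a viability check. Follow active TGF-β with reporter cells at several times, including T-cell addition, because these DCs may need a different interval. Finally, add 20 ng/ml active TGF-β1 to short-primed cultures. If late activation is responsible, both the supplement and sufficient priming should lower the share of IL-17+ cells that make IFN-γ.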